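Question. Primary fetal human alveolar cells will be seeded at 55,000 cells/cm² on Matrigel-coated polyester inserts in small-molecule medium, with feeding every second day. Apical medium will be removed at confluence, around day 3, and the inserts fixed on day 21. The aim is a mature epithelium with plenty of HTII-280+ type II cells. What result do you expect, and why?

Model answer. The plan changes conditions when the surface is covered, although the cells of interest are a minority with their own timetable. Where growth and maturation favour different conditions, switching before a population has built up leaves less of it to mature.

Here the day 3 sheet is mainly type I-like. Type II cells accumulate on it afterwards, possibly using it as a niche, and do so better under liquid. I therefore expect an epithelium with fewer type II cells than the lot could supply, by a margin that would need measuring.

The airlift should wait until that population is established. Keep both chambers filled until day 14, when roughly 10% of cells should be HTII-280+. Then remove the apical medium and allow 7–14 days for junctions and surfactant production to mature, fixing on days 21–28.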